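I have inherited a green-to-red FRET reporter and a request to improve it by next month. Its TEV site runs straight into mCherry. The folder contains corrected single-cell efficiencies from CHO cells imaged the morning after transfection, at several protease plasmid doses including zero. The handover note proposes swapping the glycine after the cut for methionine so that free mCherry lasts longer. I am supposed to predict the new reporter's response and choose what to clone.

I cannot assume that one night finishes the reaction, because a site touching folded mCherry may stay largely intact. I will estimate the uncut fraction as R = E(with protease)/E(without protease), using those efficiencies. If R is substantial and still falling with dose, methionine could leave very roughly R^0.1, meaning almost no response despite its acceptability in vitro. So glycine stays, and I will clone a charged spacer of around ten residues behind it. That should allow near-complete cutting and preserve mCherry, though support is limited, so I will check both at low protease.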